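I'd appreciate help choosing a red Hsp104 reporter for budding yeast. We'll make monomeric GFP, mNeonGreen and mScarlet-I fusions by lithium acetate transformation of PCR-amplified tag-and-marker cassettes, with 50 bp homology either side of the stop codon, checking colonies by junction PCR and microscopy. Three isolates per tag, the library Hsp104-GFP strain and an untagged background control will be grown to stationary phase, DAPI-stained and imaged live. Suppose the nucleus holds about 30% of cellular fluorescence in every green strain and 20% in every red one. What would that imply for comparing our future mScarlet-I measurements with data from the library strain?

The nuclear share follows the tag. Two different green proteins agree with each other and with the independently made library strain, while all three red isolates read a third lower.

Could a PCR error in the cassette have altered the red fusion? Junction PCR would miss a point mutation, so that would be a fair suspicion for one odd colony. However, separate transformants integrate separate product molecules, and errors are uncommon and scattered. All three red isolates would need to inherit one early error, which is very unlikely when amplification starts from millions of plasmid copies, or carry different errors that happen to preserve fluorescence and cause the same shift. PCR errors are not a credible explanation for this pattern.

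The agreement between your new green strains and the library strain also shows that the construction method does not itself shift the measurement. The difference belongs to the mScarlet-I readout, although these numbers alone don't establish which colour is closer to untagged Hsp104.

Your mScarlet-I measurements would therefore not be directly interchangeable with the library data. In stationary phase, expect them to read about 10 percentage points lower, at two thirds of the GFP value, without any experimental treatment. Compare red strains with red controls, and run the library strain alongside them in each new condition you need to bridge, since that ratio may change. For direct comparison with the library's nuclear fractions, use monomeric GFP or mNeonGreen.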